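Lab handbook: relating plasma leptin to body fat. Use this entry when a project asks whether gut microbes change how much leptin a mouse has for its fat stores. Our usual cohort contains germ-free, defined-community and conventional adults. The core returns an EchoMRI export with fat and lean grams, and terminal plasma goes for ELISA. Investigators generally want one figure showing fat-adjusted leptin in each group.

1. **Adjust leptin for dissected fat.** The scanner variably mistakes the bulky germ-free caecum for fat, sometimes approaching half the reading. Ordinary leptin levels would then look low for the animal's stores.
2. **Do not patch the export.** Deducting the caecum from body weight leaves fat grams wrong, while a caecum-free rescan can drive conventional readings up.
3. **Have one worker weigh the mouse, then remove and weigh its full caecum.** Left inside, it gives the group away.
4. **Have a blinded second worker weigh interscapular brown, inguinal white and visceral white fat.** Fixed dissection boundaries keep animals comparable.
5. **Fit leptin = intercept + group effect + slope × summed white depot mass.** White fat is the main leptin source, although these depots only index it.
6. **Graph scanned fat against all depots summed, by group.** The artefact is documented only narrowly, so look for raised or scattered germ-free values in your cohort.
7. **If only scans exist, report the question as unresolved.** They cannot show that groups were compared at equal fatness.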